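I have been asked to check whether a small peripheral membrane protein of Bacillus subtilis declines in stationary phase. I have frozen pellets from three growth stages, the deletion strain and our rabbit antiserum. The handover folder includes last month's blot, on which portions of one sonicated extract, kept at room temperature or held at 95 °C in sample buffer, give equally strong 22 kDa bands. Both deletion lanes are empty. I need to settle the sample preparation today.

Boiling in SDS can wipe out the immunoblot band of a membrane-associated protein, even a small globular one that stays soluble without detergent. The evidence for that is narrow, but my loading control would give no warning, since it might tolerate heat perfectly well. If this were our first blot, or if the band were missing, I would split an extract and run unheated and boiled portions side by side before doubting the serum.

That comparison is already in the folder, though. The band is just as strong after 95 °C, and the empty deletion lanes show that it is the right protein. Heating is not costing us signal with this target and serum, so I will boil as usual.

I will sonicate the pellets on ice with protease inhibitors, measure total protein, add reducing Laemmli buffer and heat at 95 °C for 5 minutes. Equal amounts from all three stages will go on one gel with the deletion control. Then I will normalize unsaturated band intensities to a total protein stain and see whether they fall.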